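Channel blockers are meant to tell a neurophysiologist how much calcium enters a dendrite by each kind of channel. You may remember, though, that blocking N-type channels also weakens a coupled potassium current. The voltage spike broadens, other channels admit more calcium, and the signal can actually rise.

Embryologists have similar trouble with Smad6, which they use to shut off BMP signalling in sea urchins. Slightly too much also suppresses responses to another signal, Nodal, probably through related machinery, and the embryo changes more than BMP loss would explain. In both fields, the intended target is held responsible for changes in something else. Keep that in mind as we turn to your proposal.

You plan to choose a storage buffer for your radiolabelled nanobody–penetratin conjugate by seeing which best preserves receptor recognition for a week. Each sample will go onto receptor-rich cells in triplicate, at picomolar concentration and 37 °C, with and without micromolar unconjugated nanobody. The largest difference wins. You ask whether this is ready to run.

Your score, like theirs, includes whatever else the blocker changes. The conjugate attaches both to the receptor and elsewhere on the cell. If competition reduces both, you will overshoot as the embryologist does, and could reward a buffer for preserving stickiness. Unlike her, you have no known selective dose to retreat to, and using less blocker risks leaving receptors open.

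Unconjugated nanobody can indeed lower a penetratin conjugate's binding to nominally receptor-negative cells. The evidence is limited, and nonspecific contact through the nanobody is only a possible explanation, but you cannot treat your difference as even a minimum for receptor binding.

So please add receptor-negative cells before you start, preferably your own line's knockout. Test every stored sample on them with and without blocker, keeping cell amount, concentrations and incubation the same. Then rank the buffers by the drop on positive cells minus the drop on negative ones.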